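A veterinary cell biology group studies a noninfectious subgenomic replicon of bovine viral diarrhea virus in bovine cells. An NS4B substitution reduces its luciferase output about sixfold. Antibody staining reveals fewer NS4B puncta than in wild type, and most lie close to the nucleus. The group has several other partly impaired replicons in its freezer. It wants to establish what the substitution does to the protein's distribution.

Consider how the image arises. Replicon RNA makes protein, that protein builds replication sites, and those sites make more RNA. A substitution can thus alter the image through positioning, or simply by slowing this cycle. A comparison with wild type mixes both effects. An unrelated mutation that slows the cycle equally reveals what slowing alone does, and the procedure follows from that.

1. Keep the replicon, because the pattern arose during replication.

2. Choose preferably two similarly impaired mutants from a functionally separate region. This choice matters most, since neighboring substitutions might share a mechanism.

3. Correct for RNA delivery. With L as luciferase and t as imaging time, calculate R = [L(t)/L(4 h)] for the mutant divided by [L(t)/L(4 h)] for wild type. Check that four hours still reflects input RNA here. Require similar R values and similarly reduced protein.

4. Image all of them together with wild type, adding a polymerase-dead replicon to define background. Co-stain double-stranded RNA to see whether it moves too.

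5. Separate position from abundance, since puncta can become scarce without moving. In random positive cells, count puncta and measure each one's shortest distance to the nuclear outline. Summarize per cell across independent experiments.

6. Interpret each readout. If the controls resemble wild type and the mutant differs, slowing alone is insufficient. If they share the change, specificity is unproven. Neither shows that mislocalization causes poor replication.

7. Control crowding, since cells with impaired replicons can grow faster. Seed separately electroporated, distinguishably tagged populations on one coverslip, after confirming that the tags leave replication unchanged.

Plasmid expression removes the cycle altogether. It can show that a defect does not require replication, but it can also produce clustering absent from replicons, so check either outcome in replicating cells. This reasoning draws on hepatitis C NS5A, where reports are mixed. Test it in bovine cells by running both systems side by side.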